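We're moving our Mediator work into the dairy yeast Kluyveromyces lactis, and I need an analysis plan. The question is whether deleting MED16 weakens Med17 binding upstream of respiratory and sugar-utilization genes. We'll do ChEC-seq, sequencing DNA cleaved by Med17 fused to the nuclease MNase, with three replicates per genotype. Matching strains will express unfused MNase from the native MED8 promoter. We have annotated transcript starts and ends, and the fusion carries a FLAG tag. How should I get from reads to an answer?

Examine the controls before dividing by them. In Saccharomyces cerevisiae, deleting Med16 raises the signal from MED8-promoter unfused MNase. Whether K. lactis follows suit is unsettled, but if it does, division will understate mutant binding wherever the fusion doesn't share the rise.

1. Scale every library to counts per million. Compare the two genotypes' controls in the upstream windows you will score, since genome-wide totals are equal by construction.
2. Compare Med17-MNase levels on a FLAG western blot. If they differ, try rapid Med16 depletion in place of deletion, confirming that fusion levels and control signal stay steady.
3. If both measurements are stable, use fusion/control as usual.
4. If only the control differs beyond replicate variation, keep fusion/control and also try a ratio taken within each library. It is workable in S. cerevisiae, though not shown to be better. It requires that Med17 avoids gene ends and that the deletion doesn't selectively change their accessibility.
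5. Average replicates that agree. For each gene, sum signal in the 500 bp upstream of the transcription start (U) and the 500 bp centered on the transcription end (T). Calculate log2(U/T) separately for the fusion and the unfused enzyme.
6. If sparse end counts make replicate ratios erratic, try a minimum count. If end windows overlap a neighbor's bound upstream region, try repeating without them.
7. Accept this ratio only if the unfused enzyme's value is low and similar in both genotypes and the wild-type fusion clearly exceeds it.
8. Define your respiratory and sugar-utilization sets in advance, and compare genotypes for each with a Wilcoxon rank-sum test. Keep conclusions to sets, and inspect the signal tracks, because U/T can miss losses visible there.

Report the changes on which the two ratios agree. If they conflict, or U/T fails its requirements, measure those sites by chromatin immunoprecipitation.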